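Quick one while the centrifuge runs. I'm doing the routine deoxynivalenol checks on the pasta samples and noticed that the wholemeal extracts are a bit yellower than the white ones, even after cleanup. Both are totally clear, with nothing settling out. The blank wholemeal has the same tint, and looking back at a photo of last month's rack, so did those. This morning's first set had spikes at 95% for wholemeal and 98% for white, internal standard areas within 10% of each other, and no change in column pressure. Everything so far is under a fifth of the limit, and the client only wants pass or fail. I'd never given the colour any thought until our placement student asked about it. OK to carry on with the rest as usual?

Yes, carry on as usual. Your spikes, internal standards and column pressure are all fine, and the same tint in the blank and last month's extracts shows it's normal for wholemeal. You can tell your student it's almost certainly natural pigment from the bran and germ, a little of which gets through cleanup.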